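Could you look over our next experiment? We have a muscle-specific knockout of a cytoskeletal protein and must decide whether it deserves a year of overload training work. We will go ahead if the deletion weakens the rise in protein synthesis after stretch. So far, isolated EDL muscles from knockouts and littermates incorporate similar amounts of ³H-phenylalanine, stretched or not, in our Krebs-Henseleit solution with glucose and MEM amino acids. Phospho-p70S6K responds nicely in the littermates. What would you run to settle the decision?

Redo the comparison in high-glucose DMEM (25 mM glucose) before deciding. Your littermates show no synthesis response, so you cannot yet tell whether the deletion weakens one. Krebs solution can hide that response despite your supplements, even while p70S6K responds normally, which makes the blot false reassurance.

Start with littermates alone and establish that stretch increases incorporation in DMEM, since support for this choice comes from just one group. Size the main experiment from that pilot. Then compare the stretched-minus-resting difference between genotypes, collecting fresh signaling data in the same medium.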